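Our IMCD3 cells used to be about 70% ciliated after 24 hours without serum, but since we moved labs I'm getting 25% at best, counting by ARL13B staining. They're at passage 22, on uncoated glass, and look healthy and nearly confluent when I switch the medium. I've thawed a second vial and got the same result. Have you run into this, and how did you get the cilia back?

My best bet is that the cells aren't arresting as well as they used to. Two vials behaving alike points to the conditions, and a new serum lot or incubator can shift growth enough that "nearly confluent" no longer does the job. I'd check these in order:

1. They may still be cycling. Grow them to full confluence, wait another day, rinse twice with serum-free medium and starve for 48 hours. Lots of Ki-67-positive nuclei under your current protocol would support this.
2. The medium or incubator may have changed. Compare your DMEM/F12 formulation and serum lot with the old records, check CO2 and temperature independently, and keep the water tray full. If cells lift during starvation, use 0.2% serum.
3. You may be missing cilia that are there. Fix in fresh 4% paraformaldehyde for 10 minutes, use a new ARL13B aliquot and co-stain for acetylated tubulin. Take 0.3 to 0.5 µm steps through the top of the monolayer, because upright cilia look like dots and often sit above the nuclear plane.
4. They may have mycoplasma, which healthy-looking cells and a second thaw don't exclude. Test now, and replace the culture if it's positive.
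5. The new coverslips may support poorer attachment. Acid-wash them and coat with collagen I at about 50 µg/ml.

The quickest way to separate these is one 24-well plate comparing your usual density with post-confluent cells, starved for 24 or 48 hours, on plain or coated glass. Stain for both markers and count about 200 cells per condition. If you have a slide from the old lab, image it first, since a low count there points to the microscope or fading.

If nothing restores the cilia, try borrowed medium and serum in another incubator, then get earlier-passage cells. Passage 22 isn't alarming by itself, but both vials could share a bad freeze. Once it works, record the seeding number and reserve that serum lot.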